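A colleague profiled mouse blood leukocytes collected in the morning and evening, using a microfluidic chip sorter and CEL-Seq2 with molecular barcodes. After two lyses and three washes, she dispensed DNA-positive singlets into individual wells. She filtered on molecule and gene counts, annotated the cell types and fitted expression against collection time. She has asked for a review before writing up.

Libraries like these contain whatever was dispensed with the nucleus, which can include surviving red cells. Their globin messages are real molecules, so barcode deduplication will not remove them. A large minority of her accepted wells, perhaps two in five, may be affected, though the rate on this instrument needs measuring.

She should average log(normalised counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt per well, then group wells at gaps in the distribution. Retaining clear leukocytes with enough other molecules, she should refit with that grouping as a covariate, substituting the score if no gaps appear.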